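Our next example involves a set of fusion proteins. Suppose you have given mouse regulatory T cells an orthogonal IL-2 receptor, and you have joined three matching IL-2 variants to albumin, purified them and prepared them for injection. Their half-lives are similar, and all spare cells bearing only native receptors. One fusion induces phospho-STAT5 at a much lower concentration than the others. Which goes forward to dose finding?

Take the most potent one forward. You would have reason to hesitate if the cell continuously made the cytokine attached to its own receptor, because a weak ligand can then sustain signaling where a strong one fails. Here, however, the attachment is to albumin. The drug reaches the receptor from solution, just as it did in your assay. With exposure and selectivity comparable, potency is a sound basis for choosing. Run the ordinary dose series, count the engineered cells, and check that host T cells remain unstimulated.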